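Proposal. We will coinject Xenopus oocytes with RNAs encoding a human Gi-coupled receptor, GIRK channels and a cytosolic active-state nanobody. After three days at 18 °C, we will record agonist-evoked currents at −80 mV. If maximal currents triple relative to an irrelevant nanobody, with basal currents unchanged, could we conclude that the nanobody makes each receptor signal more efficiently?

Review. The binder would be present for days while its target accumulates. A stabilizing companion can increase the number of functional molecules, so total activity cannot establish activity per molecule. Your oocytes might display more receptors, each signaling less, and you would mistake a competitor for a potentiator.

This is only a suspicion in oocytes. In yeast, though, nanobodies occupying the angiotensin receptor's G protein pocket can enhance agonist output twofold to more than tenfold with no basal change, probably through chaperoning, while other pairs inhibit.

Please measure surface receptor with an extracellular tag in both groups, and compare currents at matched surface levels, below channel saturation. Also inject purified nanobody shortly before recording from oocytes expressing only receptor and channels. An advantage caused by improved delivery should shrink or reverse in both tests.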